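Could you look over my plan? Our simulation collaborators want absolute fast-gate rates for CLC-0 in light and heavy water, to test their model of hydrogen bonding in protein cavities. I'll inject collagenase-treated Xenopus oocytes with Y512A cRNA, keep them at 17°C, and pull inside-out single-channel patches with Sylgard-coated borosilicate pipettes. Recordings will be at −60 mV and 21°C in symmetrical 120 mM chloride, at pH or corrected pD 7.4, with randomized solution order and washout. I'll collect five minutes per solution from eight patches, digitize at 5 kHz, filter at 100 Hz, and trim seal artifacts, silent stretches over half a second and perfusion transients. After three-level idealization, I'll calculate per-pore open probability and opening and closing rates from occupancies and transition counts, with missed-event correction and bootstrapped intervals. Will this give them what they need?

Picturing one channel in the excised patch, I see two pores flickering independently and a common gate that can shut both. Removing silences over half a second discards long common-gate closures, but any shorter ones remain and get counted as two closed fast gates. That would inflate closed time and lower the calculated opening rate. Tyrosine 512 lies near the gating glutamate and is implicated in common gating, so I wouldn't assume that Y512A preserves a clean separation of timescales. Heavy water could also shift the contamination, creating an apparent fast-gate isotope effect.

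Next I consider what the channel sees when the perfusion switches. Its cytoplasmic face receives heavy water, but its extracellular face still meets whatever filled the pipette. Water enters the vestibules from both sides, and the gating glutamate is accessible to external protons. Its surroundings would therefore have an uncertain isotopic composition, whereas your collaborators presumably simulate pure solvents. Randomization and washout cannot correct that, and the plan mentions no pipette exchange.

The 100 Hz filter worries me less. Its dead time is roughly two milliseconds, against expected fast-gate dwells of roughly ten to tens of milliseconds, so your missed-event correction should cope unless the mutant is much faster. Corrected pD, fixed temperature and symmetrical chloride address the other obvious influences, while washout should reveal drift after excision.

I would make two changes before supplying absolute rates. First, fit the dwell sequences with a model that allows a separate common-closed state, checking its rates against those obtained only from transitions between the one-open and two-open levels and the time spent at those levels, when the common gate must be open. Second, put the same solvent on both faces, using pipette perfusion or separate patches with matched filling solutions. I am unsure how frequent brief common closures will be, but fairly confident that the present plan risks giving precise numbers that do not represent the fast gate in the intended solvent.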